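Water in which bacterial spores have been boiled absorbs ultraviolet light, and microbiologists use this to estimate the spores' dipicolinic acid. Yet mutants with almost none can read high, because something unidentified absorbs there too. It takes a more selective assay to expose the defect. Choosing a wavelength does not single out a molecule.

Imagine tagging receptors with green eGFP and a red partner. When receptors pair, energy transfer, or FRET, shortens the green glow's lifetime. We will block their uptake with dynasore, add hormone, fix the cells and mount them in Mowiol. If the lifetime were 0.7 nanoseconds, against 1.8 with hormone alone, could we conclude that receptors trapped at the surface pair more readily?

That inference also gives one molecule credit for a whole signal, although any neighbour sharing its colour contributes. Here eGFP is the spore acid and the drug is the hidden contributor, making pairing look far stronger than it is.

Dynasore has a brief green and red fluorescence of its own. It can survive fixation, permeabilisation, borohydride and rinsing, suffuse the mounting medium, and turn eGFP's normal 2.0 nanoseconds into an apparent 0.7. Treated green-only cells expose the error but cannot calibrate it away, since it depends on each cell's brightness.

No conclusion about pairing would follow. First test drug against solvent on identically processed empty wells, untagged cells and green-only cells. Then measure the red light's polarisation, or anisotropy, which true transfer lowers and dynasore can raise. If drug light dominates, report FRET as unmeasurable and block uptake genetically.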